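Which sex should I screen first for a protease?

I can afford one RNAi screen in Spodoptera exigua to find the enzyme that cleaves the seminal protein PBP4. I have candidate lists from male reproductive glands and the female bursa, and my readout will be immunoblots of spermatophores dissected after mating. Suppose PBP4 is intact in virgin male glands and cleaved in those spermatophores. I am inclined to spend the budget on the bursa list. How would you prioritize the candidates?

Best answer: Start with the male list. Finding cleaved protein inside a female does not show that she cut it. A dissected spermatophore holds his secretions and has formed against hers, so your proposed comparison fits an enzyme from either sex.

In this species you can take her out of the process early. If she is removed five minutes into copulation, the male completes his spermatophore outside her, and PBP4 is cleaved in it all the same. Cleavage therefore does not need her continued presence, and a protease from the male is the likely reason.

Before committing the budget, set up that comparison with your own colony and antibody:

1. Pair virgin moths and start a timer as each pair couples. Include spares, as completion time and success rate are not established.
2. At five minutes, gently remove the female.
3. Keep the male alive and watch him continue. Five minutes is when she leaves, and collecting then would be premature.
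4. Take the spermatophore when he has completed it.
5. Dissect spermatophores from uninterrupted matings in parallel, to see whether collection method affects your readout.
6. Freeze the two sets at the same interval from the start of coupling, after both are finished, and extract them identically. Cleavage advances with time, so an older sample could mislead you.
7. Immunoblot them alongside virgin male accessory glands, which give you PBP4 before transfer.

Look for cleavage products in the externally completed samples relative to the glands. Their presence removes your reason for favoring the bursa, namely the idea that PBP4 must stay there to be cut. It does not eliminate every female candidate, because secretions picked up in those first minutes could supply or activate the enzyme. Keep the bursa list in reserve, and put this screen into the male candidates.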